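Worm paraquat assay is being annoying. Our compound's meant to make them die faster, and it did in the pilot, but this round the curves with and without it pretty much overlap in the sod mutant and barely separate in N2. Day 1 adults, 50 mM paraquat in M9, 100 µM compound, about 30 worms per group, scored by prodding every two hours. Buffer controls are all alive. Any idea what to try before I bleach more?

My first bet is weak compound exposure, since the effect shrank in both strains. Make fresh stock, match the solvent across groups, and check the wells for precipitate at 100 µM.

Compare your paraquat-only curves with the pilot's, too. If they match, suspect the compound. If worms now die within two or three readings, there's little room to accelerate death, especially in the mutant, so lower the dose and score hourly. If they die later, make fresh paraquat and wash off bacteria thoroughly.

You can test this without bleaching by picking L4s today. Tomorrow, try 10, 25 and 50 mM paraquat with vehicle, old or fresh compound, plus compound alone. Then repeat the best condition blind with 60 to 90 worms per group, because 30 can miss a modest effect or exaggerate one in a pilot.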